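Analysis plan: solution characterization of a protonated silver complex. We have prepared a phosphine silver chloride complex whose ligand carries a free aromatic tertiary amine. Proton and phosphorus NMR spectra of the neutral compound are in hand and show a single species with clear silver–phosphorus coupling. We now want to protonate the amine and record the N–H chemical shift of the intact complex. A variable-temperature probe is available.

The acid will be HCl. Triflic acid can precipitate AgCl and leave a phosphonium salt even in the cold, and HBF₄, though untested, probably shares that risk. Added chloride apparently binds silver instead, holding it on phosphorus in a soluble ammonium dichloroargentate zwitterion.

We will record references in CD₂Cl₂ at −70 °C, add one equivalent of 4 M HCl in dioxane (0.25 µL per µmol) in a dry ice bath, and transfer the tube cold. A featureless ³¹P signal at −70 °C will not count as failure. We will warm to −60 °C and then −50 °C to resolve it, going no higher because decomposition may follow.

Success requires both an N–H near 10 ppm, confirmed by ¹H–¹⁵N HSQC, and a new ³¹P doublet that survives proton decoupling. A decoupled singlet accompanied by a P–H proton doublet will be scored as silver loss.

Support for this approach comes from one ligand, so we will establish our own temperature window by repeating spectra at each step. We will report the product as a probable dichloride, since that assignment rests on calculations.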